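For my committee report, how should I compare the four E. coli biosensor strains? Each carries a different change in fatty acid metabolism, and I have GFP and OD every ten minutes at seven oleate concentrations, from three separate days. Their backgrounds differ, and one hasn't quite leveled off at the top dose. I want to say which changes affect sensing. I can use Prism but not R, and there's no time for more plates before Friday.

Compare the strains on basal signal, response size and EC50, fitting each day separately. An EC50 shift is your best evidence for altered sensing, while a change in brightness alone may reflect growth or GFP expression.

1. Subtract medium blanks from GFP and OD, matched for oleate if possible because it can cloud the medium. Average GFP/OD over the same exponential OD window for every strain, then average technical replicates so that n is three days.
2. Plot these values against oleate, showing each day. Add a second panel with each strain's zero-oleate value subtracted, so different backgrounds don't obscure the response. Fold induction alone would penalize strains with high basal signal.
3. In Prism, fit "[Agonist] vs. response, variable slope", which accepts a zero dose. Let Bottom and Top differ between strains. If the fits are unstable, share the Hill slope, provided the curves look similar in steepness.
4. Check the confidence intervals for the strain that hasn't leveled off. If Top and EC50 are poorly bounded, report its response at the highest dose and give EC50 only as an approximate lower limit. Don't set its last point to 100%, which would make it look more sensitive.
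5. Compare logEC50, log basal signal and top-dose response by repeated-measures one-way ANOVA, matched by day, omitting any unreliable EC50. Use Dunnett's test against the parent if you measured it, or Tukey's otherwise. Report differences with 95% intervals, since a nonsignificant result from three days doesn't establish no effect.

If the fits won't behave, compare baseline-subtracted responses at one low and one high dose, which is enough for Friday. Show growth rates alongside, because slower growth lets GFP accumulate.

I'd describe shifts as changes in "apparent oleate sensitivity", since uptake and consumption both alter what the sensor sees. If the strains also have different genetic backgrounds, or you have no parent control, describe differences between strains without assigning them to individual mutations.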